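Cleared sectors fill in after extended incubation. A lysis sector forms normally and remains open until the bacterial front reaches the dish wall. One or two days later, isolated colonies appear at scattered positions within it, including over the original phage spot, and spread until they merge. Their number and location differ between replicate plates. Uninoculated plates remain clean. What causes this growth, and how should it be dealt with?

The growth is most likely phage-resistant mutants. They arise at random, survive even over the phage spot, and grow on the unused nutrients in the sector, which explains the delay and the variation between plates. This is normal with a single lytic phage.

If sector shape is the readout, photograph the plates at a fixed time, no later than when the front reaches the wall, and record regrowth separately. Start each replicate from a fresh single colony to limit carryover of existing mutants.

To confirm the cause, streak several late colonies twice to remove free phage, then spot phage dilutions on lawns of each isolate and the parent. Absent or greatly reduced plaquing indicates resistance. If the phage is temperate, the colonies may instead be immune lysogens, whose culture supernatants will usually plaque on the parent. A strictly lytic phage avoids this. Isolates that remain sensitive probably escaped temporarily, as many phages infect starved cells poorly, and the earlier endpoint deals with these too.

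If sectors must stay clear for days, add a second phage that uses a different receptor, although this can change their shape. Raising the dose of the same phage will not remove resistant cells.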